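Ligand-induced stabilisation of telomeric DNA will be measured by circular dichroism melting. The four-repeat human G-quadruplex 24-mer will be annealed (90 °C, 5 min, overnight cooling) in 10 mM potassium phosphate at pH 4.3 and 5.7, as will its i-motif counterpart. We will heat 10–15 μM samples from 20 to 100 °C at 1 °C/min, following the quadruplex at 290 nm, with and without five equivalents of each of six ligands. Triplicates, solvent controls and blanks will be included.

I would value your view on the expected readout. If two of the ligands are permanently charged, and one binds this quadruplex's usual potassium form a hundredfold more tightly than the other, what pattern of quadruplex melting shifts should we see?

A ligand raises the melting temperature by binding folded DNA more tightly than unfolded DNA, seen here as a later loss of the 290 nm signal. Might the acidic buffers present a different fold? Guanine N7 protonates only near pH 2–3, so the potassium-bound quartets remain intact at both pH values. Partial protonation of loop adenines at pH 4.3 may nudge stability, but the usual fold should persist, and neither ligand changes charge.

The tighter binder should therefore give the clearly larger positive shift, with the same ranking and broadly similar shifts at pH 4.3 and 5.7. Shifts scale roughly logarithmically with affinity, so expect a gap of several to roughly twenty degrees.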